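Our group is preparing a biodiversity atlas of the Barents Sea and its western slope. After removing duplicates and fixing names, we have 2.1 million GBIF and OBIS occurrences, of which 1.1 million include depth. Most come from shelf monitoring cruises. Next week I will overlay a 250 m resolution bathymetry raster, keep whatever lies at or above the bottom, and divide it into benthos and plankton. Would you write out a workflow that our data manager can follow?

Allow for that overlay rejecting around half of your 1.1 million records, mostly on the shelf, and for benthos making up only about 5% of what passes. Bottom samples have no margin for error, and all species from one station fail together. These explanations remain untested, but a rejected record is not necessarily wrong. I would proceed as follows.

1. Divide the region at a meaningful contour, such as 500 m. Exclude records that claim a greater depth while lying on the shallow side. This should cost well under 1%, but it cannot see errors inside either zone.

2. Place the million depthless records in zones by their coordinates and flag them. Keep them in the dataset for coverage and richness.

3. Make both depths positive downward and compute d = sampling depth − raster depth. Set a tolerance t from the depth accuracy that your sources report.

4. Label records planktonic for d < −t, benthic for |d| ≤ t, and below the seafloor for d > t. Keep another count for coastal records that have no pixel.

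5. Try this on a random sample before the full run. Other groups have had mixed results, so your own rate should replace my estimate.

6. Hold the below-seafloor records out of the habitat split, but leave them in the database. Map them and tabulate them by source, station, decade and zone. Small offsets suggest a resolution mismatch, while large or constant ones suggest faulty metadata.

7. Repeat with several values of t and report the counts. Do not assume that widening it will rescue most records, or that coordinate uncertainty will be available to help.

8. Look up known bottom dwellers, such as adult brittle stars. The labels describe position only, and if many of these animals are flagged, your atlas may overstate benthic gaps.

In the atlas methods, state the contour loss and the pixel loss separately. A combined figure would hide which check removed the data.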